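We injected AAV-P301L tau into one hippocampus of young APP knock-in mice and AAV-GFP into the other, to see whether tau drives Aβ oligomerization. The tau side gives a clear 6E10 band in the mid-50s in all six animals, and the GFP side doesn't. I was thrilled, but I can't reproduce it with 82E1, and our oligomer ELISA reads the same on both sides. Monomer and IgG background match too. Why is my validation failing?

Your validation is probably working, and the band is probably not an Aβ oligomer. My best bet is that 6E10 is cross-reacting with the overexpressed human tau, which runs at about 50 to 65 kDa and is abundant only on that side. Brain expressing mutant human tau can give a 6E10 band near 55 kDa without any human APP, though tau itself is not proven to be the source. Even weak off-target binding can give a convincing band when there is that much protein, and it would do so in all six mice. Two independent Aβ assays show no difference, and your matched IgG background argues against heavy chain.

The next possibility is an APP fragment induced by tau expression or injury. 6E10 recognizes its epitope within longer APP products, whereas 82E1 needs the free Aβ N-terminus. An oligomer with truncated or masked N-termini that also escapes your ELISA is a distant third.

I'd test these in the following order:

- Probe your existing lysates with 6E10 and a total tau antibody, ideally in two colors from different host species. See whether the bands overlap and track together across animals. Include recombinant tau at a comparable amount, and synthetic Aβ to confirm that 82E1 works.
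- Immunodeplete tau alongside a control IgG depletion, then blot the supernatants and eluates. If the band leaves with tau and still lacks 82E1 signal, tau is the likely source. Crosslink the antibody to the beads, because shed heavy chain runs right where you're looking.
- If the band survives complete tau depletion, try 4G8 and antibodies to APP regions outside Aβ, then immunoprecipitation and mass spectrometry if needed.

The decisive control is the same AAV-tau in App knockout mice, where a persisting band cannot be Aβ or APP. Wild-type mice given the same virus are a handy substitute because 6E10 binds mouse Aβ poorly, and tau-transfected cells offer a quicker first look. A blank control only counts if it contains at least as much tau as your samples.

For now, I wouldn't report this as an oligomer. Your data show no detectable increase at this time point, provided the ELISA readings were within range, and any follow-up should rely on assays that avoid 6E10.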